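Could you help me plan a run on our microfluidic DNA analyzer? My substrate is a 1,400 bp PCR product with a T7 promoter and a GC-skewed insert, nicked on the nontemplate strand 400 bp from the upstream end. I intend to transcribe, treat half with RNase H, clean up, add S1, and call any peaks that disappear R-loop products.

Look for peaks that grow, too. Your displaced strand can fold back from its free end, so removing RNA may expose template to S1 instead of restoring duplex.

Add a reaction containing both enzymes simultaneously, because gaps might close during cleanup. Their lifetime is unknown, so also vary the delay before S1. Expect a narrow 400 bp peak, a broad hump around 800–900 bp, and much intact product. Set S1 to barely cut nicked, untranscribed DNA, run controls lacking the nick, transcription or each enzyme, and check that the S9.6 supershift disappears after RNase H.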